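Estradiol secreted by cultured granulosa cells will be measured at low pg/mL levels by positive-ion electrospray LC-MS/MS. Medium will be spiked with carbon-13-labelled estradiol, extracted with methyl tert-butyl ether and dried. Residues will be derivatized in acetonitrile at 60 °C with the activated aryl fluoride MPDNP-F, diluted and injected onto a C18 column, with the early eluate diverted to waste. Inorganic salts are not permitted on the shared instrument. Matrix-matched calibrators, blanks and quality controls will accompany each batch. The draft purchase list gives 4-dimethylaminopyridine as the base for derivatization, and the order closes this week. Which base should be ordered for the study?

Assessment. The base must promote substitution of the aryl fluoride by estradiol's phenolic oxygen, dissolve in acetonitrile and be acceptable on the shared instrument. Carbonate and bicarbonate, the customary choices for such arylations, are excluded by the salt restriction. The realistic comparison is therefore between 4-dimethylaminopyridine (DMAP) and a tertiary amine such as triethylamine or diisopropylethylamine.

The main chemical question is whether DMAP, being nucleophilic, would consume the reagent. It can displace fluoride from a dinitro-activated ring, but the resulting arylpyridinium is itself an electrophile, with DMAP as a leaving group that phenoxide can displace. Its formation offers a catalytic route to the same stable aryl ether. The reagent will also be in vast excess over picogram quantities of estradiol, and the dried extract and aprotic solvent limit competing hydrolysis. A hindered amine would forgo that route without an evident gain.

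Basicity is a second consideration. DMAP will deprotonate only a small fraction of the phenol in acetonitrile, but ether formation is effectively irreversible and continually draws on that equilibrium, helped by heating to 60 °C. A much stronger base such as DBU would risk faster reagent decomposition and reaction at the 17-hydroxyl group. Any modest variation in conversion is corrected by the carbon-13 standard, which is added before extraction and has no exchangeable label.

Ion suppression also merits attention, since DMAP responds strongly in positive electrospray and the analyte is scarce. In the usual acidic mobile phase, however, it is a small, polar cation with little retention on C18. It should leave in the diverted eluate, well ahead of the hydrophobic steroid derivative. Triethylamine is itself a persistent source contaminant and offers no clear advantage. The planned blanks, matrix-matched calibrators and quality controls would expose residual interference.

DMAP should be ordered as drafted. Confidence in this choice is reasonably high, and neither a second base nor a comparative screen is warranted before the order closes.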